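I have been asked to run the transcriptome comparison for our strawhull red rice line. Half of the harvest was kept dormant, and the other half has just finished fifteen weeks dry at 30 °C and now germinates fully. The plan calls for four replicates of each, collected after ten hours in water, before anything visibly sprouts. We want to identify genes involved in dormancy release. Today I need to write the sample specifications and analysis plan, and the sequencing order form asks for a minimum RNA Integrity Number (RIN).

I could copy the usual minimum of 7, but that might disqualify every afterripened sample. A few months of warm, dry storage can cost about two RIN units while germination stays complete, and I cannot count on ten hours in water to restore them. I must plan for RNA quality being confounded with dormancy status.

1. I will forecast the groups separately. If dormant seeds give 8 to 9, I expect about 6 to 7 after storage. That estimate has a narrow basis in one genotype and regime, so I will pilot both halves of our harvest.

2. Before submitting, I will get the facility to agree to values near 6. Both groups will receive the same library method, chosen to tolerate partly degraded RNA.

3. I will extract the groups side by side. Uniformly lower afterripened values, alongside intact dormant controls and full germination, will count as a treatment effect, and I will not spend seed on repeats. I will troubleshoot if the controls also fall, replicates scatter, or values land well below 6.

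4. I will add an incubation of about a week at 10 °C for both groups, checking that nothing germinates. This should provide a second low-RIN set in a different physiological state. I need it because simply entering RIN as a covariate could remove the dormancy signal.

5. With reads in hand, I will compare the number of expressed genes, the most abundant transcripts and the clustering. If the first two hold steady and only one low-RIN set diverges strongly, degradation is unlikely to be driving that divergence. Individual transcripts could still be biased.

6. I will read the gene list with storage in mind. Higher expression of fermentation or respiratory genes might reflect recovery from storage damage, so I will not attribute it automatically to dormancy release.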